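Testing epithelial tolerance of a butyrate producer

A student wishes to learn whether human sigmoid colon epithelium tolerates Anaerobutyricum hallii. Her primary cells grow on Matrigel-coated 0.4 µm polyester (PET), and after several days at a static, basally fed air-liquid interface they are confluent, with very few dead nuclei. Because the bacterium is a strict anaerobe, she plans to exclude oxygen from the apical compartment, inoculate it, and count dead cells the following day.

A quick experiment could blame the bacterium for damage that depends on the support. Monolayers on standard inserts deteriorate under an anaerobic apical atmosphere, and even benign bacteria can then destroy most of the sheet. Larger pores alone prevent confluence. The student needs 8 µm PET bearing an anchored collagen film about 5 µm thick, which may soften the surface and spread nutrients, although the mechanism is unproven.

1. Plasma-treat 8 µm PET (100,000 pores/cm²) for 5 minutes.
2. Apply 5% aqueous 3-aminopropyltriethoxysilane for one hour, wash, treat with 1% glutaraldehyde for 30 minutes, and air-dry.
3. Make 1 mg/mL rat-tail collagen I in PBS containing 20 mM HEPES, 53 mM sodium bicarbonate, and NaOH matching the stock's acetic acid.
4. With the membrane on silicone, gel 200 µL in a 12 mm diameter mold at 37 °C for 30 minutes.
5. Remove the mold, dry at 40 °C for at least 5 hours, and rinse three times in water.
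6. Fix to an oxygen-impermeable insert with medical double-sided tape. Disinfect with 70% ethanol, dry, and rinse in PBS.
7. Add 500 µL of 1% Matrigel for at least 30 minutes at 37 °C.
8. Culture for six days submerged and four at an aerobic interface. Throughout air-liquid culture, provide 33 ng/mL vasoactive intestinal peptide and Wnt/R-spondin/noggin medium adjusted to 20 ng/mL Wnt-3a.
9. Plug the apical compartment in an anaerobic chamber and return it to a normal incubator. Verify that oxygen drops below 1% within about 18 hours, and inoculate anaerobically.

Evidence is thin across donors and covers only one or two days of coculture, with death rising on the second. Each donor therefore needs a complete pilot beside standard inserts and bacteria-free controls. Image the entire membrane, since a normal dead-cell fraction can conceal large holes.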